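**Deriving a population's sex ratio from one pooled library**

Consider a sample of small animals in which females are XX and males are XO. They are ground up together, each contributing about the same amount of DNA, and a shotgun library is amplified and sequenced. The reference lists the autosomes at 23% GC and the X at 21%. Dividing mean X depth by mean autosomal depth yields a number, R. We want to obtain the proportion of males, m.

The two-point GC gap matters, because in such AT-rich DNA, PCR yield can drop steeply as GC falls. The derivation must therefore include library preparation.

An average animal carries 2(1 − m) + m = 2 − m copies of X per pair of autosomes. The extracted DNA thus has a ratio of 1 − m/2. If X sequence is then recovered b times as efficiently as autosomal sequence,

R = b(1 − m/2), so **m = 2(1 − R/b).**

One ratio cannot determine two unknowns. Simply assuming b = 1 counts every lost X fragment as evidence of males. For *Strongyloides ratti*, which has a comparable gap, b can be around 0.68, and that assumption turns an entirely female sample into one that is 64% male.

Setting m = 0 gives R = b, which tells you how to measure it. Sequence several known-female libraries with the pool's input, polymerase, cycles, platform and mapping settings. Reports of the bias are mixed, and this measurement reveals whether it affects your system.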